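A fluorescent heme sensor is meant to report how much free heme a cell has. Its customary yeast baseline, however, comes from a strain whose faulty Hap1 regulator raises that pool. Judged against this baseline, sound strains look deficient.

Similarly, Vibrio fischeri is often stripped of a polysaccharide gene to stop it clumping. For reasons still unknown, a regulator with almost no effect on the polysaccharide's promoter can then appear to repress it. Each workhorse strain shapes the answer.

**Exercise**

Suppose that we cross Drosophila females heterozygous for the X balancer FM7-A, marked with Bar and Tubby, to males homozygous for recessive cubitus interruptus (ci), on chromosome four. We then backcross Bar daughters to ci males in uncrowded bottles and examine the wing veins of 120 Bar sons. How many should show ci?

**Solution**

Answering sixty presumes that a workhorse is ordinary outside its intended use, yet such strains bring their own abnormalities into our data. Here the workhorse is the balancer, and the distorted readout is a progeny ratio. A shortage of ci sons would wrongly suggest that ci harms males.

The analogies can't supply the number, but the balancer's known structure does: expect essentially none. FM7-A is an X;4 translocation, with its essential X tip and rDNA on an unmarked fourth. Bar sons with two ci fourths lack that piece and die. Bar ci daughters do appear, because their other X has a tip.

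To obtain the missing males, repeat both crosses with an intact balancer, such as FM7c. About half the Bar sons should then show ci.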